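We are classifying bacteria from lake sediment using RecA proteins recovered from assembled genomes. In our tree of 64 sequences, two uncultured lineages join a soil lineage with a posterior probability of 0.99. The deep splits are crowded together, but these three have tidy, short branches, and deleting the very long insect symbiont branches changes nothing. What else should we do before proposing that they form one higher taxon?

Find out whether they are simply your three least diverged lineages. Faster lineages can attract each other and leave slow ones united by ancestral residues. Support can be high, and deleting the symbionts leaves moderate rate contrasts in place. Measure divergence independently of your tree, giving most attention to steps 4 and 5.

1. Compare each sequence's amino acid composition with the mean by chi-square. A pass argues only against compositional bias.

2. At columns invariant in all but one or two sequences, count each sequence's unique substitutions. Accept two changes in a column only if they are clearly independent.

3. Make 100 random sequences of alignment length with average amino acid frequencies. Add each separately, run parsimony with 20 random addition orders, and record its attachment, including group stems. Divergent branches tend to attract them.

4. Remove sequences or groups attracting at least 5%, and repeat to expose the moderate branches they masked. Expect about four rounds. With few taxa, chance attachment nears 5%, so use ranks.

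5. Keep each remaining lineage's slowest member, since close relatives hide each other's divergence, and redo both measures. Count only single unique substitutions, retaining a few outside taxa to identify conserved columns. Reestimate likelihood branch lengths and check whether terminals dwarf internodes.

6. Map known functional differences onto the tree, because shared constraints can also group unrelated proteins.

If your three remain slowest, especially with the next slowest as their sister, report the group as indistinguishable from artifact. Do likewise if function predicts it, or if they prove locally fastest, which suggests long-branch attraction. Accept it provisionally if it cuts across these patterns and survives model and sampling changes.

Slow lineages may still be true relatives. The cutoff is heuristic and the procedure has had little validation, so seek agreement from other genes or shared indels before naming the taxon.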